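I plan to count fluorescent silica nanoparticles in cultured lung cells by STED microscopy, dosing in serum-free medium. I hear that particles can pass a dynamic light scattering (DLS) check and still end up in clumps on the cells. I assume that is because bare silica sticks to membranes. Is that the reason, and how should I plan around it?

The usual approach trusts DLS, which examines only the suspension. Without serum, silica that passes this check still covers A549 cells in micrometre-sized clumps, saturating the STED detector. Your explanation is plausible, since adsorbed serum proteins are thought to stabilise particles and reduce sticking, but slow clumping in the medium followed by settling is possible too. Either way, 10% fetal bovine serum gives countable spots on A549 cells. Compare your own cells, exposed with and without serum, at identical low-power confocal settings. Once spots in serum are discrete and unsaturated, count them and report objects per cell for that medium only.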